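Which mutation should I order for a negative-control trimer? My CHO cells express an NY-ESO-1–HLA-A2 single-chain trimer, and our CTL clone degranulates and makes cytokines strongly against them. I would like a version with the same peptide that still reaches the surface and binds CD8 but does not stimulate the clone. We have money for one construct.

Order V152E, numbered from the start of the mature heavy chain. The familiar hotspot mutation K66A is riskier, because its effect depends on the TCR and peptide, and a weakened ligand can still trigger CTL. It can also reduce surface expression despite the peptide linker.

V152E has support for only two specificities, so test your clone against high-expressing cells matched to wild type for HLA-A2. After about three hours, CD107a, IFN-γ and TNF should all be as low as with untransfected cells.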